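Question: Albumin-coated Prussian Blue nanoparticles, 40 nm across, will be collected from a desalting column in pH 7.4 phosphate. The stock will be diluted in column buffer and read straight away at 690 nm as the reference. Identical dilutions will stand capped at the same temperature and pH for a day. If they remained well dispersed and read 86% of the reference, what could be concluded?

Model answer: Assigning an entire change to one process overestimates it when a second process moves the same readout. For example, the mass gained by a cell entering mitosis can include swelling as well as biosynthesis. For Prussian Blue, the candidate is a reversible blue shift and roughly 20% drop on passing from water to pH 7.4, which a water reference would count as destruction.

This can intrude only if reference and sample lie on opposite sides of the pH change. Here the particles leave the column already in assay buffer, so any shift precedes both readings.

The ordinary interpretation holds. Taking absorbance as the proxy for intact material, about 14% of what was present at dilution decomposed during the day. Report 86% remaining, without correction.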